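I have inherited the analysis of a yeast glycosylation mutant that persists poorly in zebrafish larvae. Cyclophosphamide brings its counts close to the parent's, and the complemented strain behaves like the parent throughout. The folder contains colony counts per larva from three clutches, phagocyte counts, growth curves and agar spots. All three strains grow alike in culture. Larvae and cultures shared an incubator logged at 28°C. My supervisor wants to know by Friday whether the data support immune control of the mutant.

A glycosylation mutant rescued by cyclophosphamide makes me think about what temperature the yeast experienced. In mice that matters, because their cores approach 38°C each night, where a mutant that looks healthy at 37°C can fail. The drug can also cool them by roughly a degree, relieving the growth defect while it suppresses immunity.

These larvae, however, take the temperature of their water. Treated and untreated animals were at 28°C, and so were the growth assays. There is no nightly peak that the cultures missed and no maintained body heat for the drug to lower. The existing growth control is the right one, and I can proceed with the ordinary analysis without extra temperatures or a warming group.

First, I will check that the starting doses were comparable and that the drug reduced phagocyte numbers.

Second, I will convert burdens to log10 values, noting any larvae below the detection limit, and plot them by strain, treatment and clutch.

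Third, I will subtract the mutant's mean log10 burden from the parent's, separately for vehicle and drug. That gives me the deficit under each treatment.

Fourth, I will fit strain, treatment and their interaction, with clutch as a block. The interaction estimates how much the deficit shrinks, and I will report it with its confidence interval. An equal rise in both strains would not explain the mutant's particular disadvantage.

Fifth, I will make the same comparison with the complemented strain to tie the phenotype to the gene.

If phagocytes fell and the deficit clearly narrowed, I will tell my supervisor that the results support immune control. Cyclophosphamide acts broadly, so I will keep the usual qualification about other drug effects and avoid naming a responsible cell type.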